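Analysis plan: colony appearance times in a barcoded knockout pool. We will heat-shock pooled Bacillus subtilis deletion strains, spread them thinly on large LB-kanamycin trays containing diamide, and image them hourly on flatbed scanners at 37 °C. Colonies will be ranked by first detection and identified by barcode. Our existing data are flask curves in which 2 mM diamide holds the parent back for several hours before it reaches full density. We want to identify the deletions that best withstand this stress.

First, set the dose on the trays themselves, because a concentration that only delays a flask can prevent all colonies. Crowded cells probably consume diamide together, whereas isolated cells face continual resupply through agar.

Scan fresh trays at 0, 50, 100, 200, 300 and 400 µM, matching the planned heat shock, kanamycin and cells per area. Adopt the dose giving discrete colonies without satellites at 40 hours. Expect roughly 200 µM, with little margin: halving may admit satellites, and doubling may leave nothing to time. If only the diamide-free tray grows, test lower doses.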